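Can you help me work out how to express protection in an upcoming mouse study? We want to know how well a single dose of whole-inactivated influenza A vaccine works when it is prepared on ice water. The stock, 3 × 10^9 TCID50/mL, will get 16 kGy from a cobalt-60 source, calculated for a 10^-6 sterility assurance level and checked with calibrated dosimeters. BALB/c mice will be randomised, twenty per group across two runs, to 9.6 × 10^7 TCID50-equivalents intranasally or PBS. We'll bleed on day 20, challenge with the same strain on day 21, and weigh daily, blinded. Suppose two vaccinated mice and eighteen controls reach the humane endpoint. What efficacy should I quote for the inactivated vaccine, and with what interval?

I start with the risks of reaching the endpoint, which are 2/20 in vaccinated mice and 18/20 in controls. That gives a relative risk of 0.111, and efficacy is one minus this.

Before crediting an inactivated vaccine, I wonder whether surviving virus could have immunised the mice. Each receives about 10^8 TCID50-equivalents, and the calculated dose provides roughly fifteen logs of killing, so it would have to fall short by about half to leave one infectious unit per mouse. That seems unlikely with verified dosimetry and a kill curve appropriate to these conditions, especially as unfrozen virus is more radiosensitive than frozen virus. I would still confirm inactivation by serial passage, since dosimeters measure only radiation. Radical damage to antigen could lower potency, but that is part of the preparation you are testing.

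For the interval, the standard error of the log relative risk is √(1/2 − 1/20 + 1/18 − 1/20), or 0.675, giving relative risk limits of 0.03 and 0.42.

I would quote 89% efficacy against reaching the humane endpoint after homologous challenge, with an approximate 95% confidence interval of 58% to 97%. I would name the log relative risk method and give the counts for each run.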